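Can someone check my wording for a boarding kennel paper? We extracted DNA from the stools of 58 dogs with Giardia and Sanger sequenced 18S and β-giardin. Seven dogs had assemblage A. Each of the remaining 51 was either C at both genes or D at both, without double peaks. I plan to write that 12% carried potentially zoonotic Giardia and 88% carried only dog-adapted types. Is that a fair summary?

**Best answer:** Traces like yours arise whenever one template dominates the PCR product. That happens when a dog has one assemblage, but also when it has several and the primers favour one. Since 18S and β-giardin assays both often overlook B, their agreement establishes that C or D is present without supporting your word "only".

Sequence glutamate dehydrogenase (GDH) from all 58 extracts. It may amplify from just a minority, but it can expose infections the other genes hide. The bias may vary with primers, so test your panel on known DNA mixtures too. Keep every assemblage you find, without letting two genes outvote the third, and repeat surprises, since contamination or recombination can also cause disagreement.

Score a dog positive if any gene reliably shows A or B. Score it as none detected only if assays able to reveal both in mixtures worked on that sample. All others are undetermined.

Until then, write: "At least 7 of 58 infected dogs (12%) carried a potentially zoonotic assemblage, and the status of 51 was undetermined."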